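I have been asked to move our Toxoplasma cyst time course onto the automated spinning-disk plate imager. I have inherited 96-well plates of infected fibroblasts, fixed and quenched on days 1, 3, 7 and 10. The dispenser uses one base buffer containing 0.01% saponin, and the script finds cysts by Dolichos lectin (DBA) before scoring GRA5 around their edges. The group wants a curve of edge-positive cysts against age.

A cyst's sensitivity to detergent changes as it matures, so uniform dispensing will not give me comparable wells. With saponin always present, I could lose peripheral GRA5 from roughly half the oldest cysts and few young ones. That would draw a convincing but false curve.

My localization wells therefore need 0.01% saponin just once, for 10 minutes. Then I must flush the dispenser and run every wash, block and stain without detergent.

That breaks the script, since DBA will not outline pulsed cysts on days 1 and 3. I will detect them in transmitted light and confirm them with a bradyzoite marker. Every age also gets two sets of companion wells, blocked for 30 minutes at room temperature and stained with detergent throughout. One gets 0.01% saponin, which reveals day-3 walls. The other gets 0.2% Triton X-100, which reveals day-1 walls and controls for extraction.

I will plot edge-positive cysts over cysts imaged separately for each treatment. Since these conditions come from coverslips, I should pilot days 1 and 10 in plates first.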